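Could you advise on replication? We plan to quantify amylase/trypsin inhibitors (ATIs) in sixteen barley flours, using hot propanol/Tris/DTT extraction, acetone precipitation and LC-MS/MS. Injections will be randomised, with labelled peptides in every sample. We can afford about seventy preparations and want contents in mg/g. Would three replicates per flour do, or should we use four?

Instrument drift would be the usual concern, but randomisation and internal standards address it.

All your replicates, however, pass through the same separations. Anything consistently excluded is absent from every repeat, however well they agree. People isolating vesicles from infected leaves can lose most of their cargo signal by routinely discarding a slower pellet, probably because it holds larger carriers.

Your unexamined fractions are the residue and acetone supernatant, so you could obtain precise underestimates. In wheat, your workflow can recover nearly all protein yet less ATI than mild bicarbonate, particularly 0.19, 0.53 and WASI. The mechanism is unsettled and laboratories' results conflict. For barley it is only a suspicion, and some barley ATIs extract better in alcohol or urea.

Budget for triplicates, and first spend eighteen preparations on three flours, extracted three times by each method. For the alternative, treat 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Let recovery of each ATI decide the extraction for the remaining work.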